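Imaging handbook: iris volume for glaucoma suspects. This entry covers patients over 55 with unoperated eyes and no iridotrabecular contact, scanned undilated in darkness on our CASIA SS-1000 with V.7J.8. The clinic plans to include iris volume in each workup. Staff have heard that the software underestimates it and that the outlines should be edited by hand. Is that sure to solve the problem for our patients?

Yes, editing restores the tissue that the software leaves outside an expert's outline. Even clear scans lose the root on nearly all slices and the pupil margin on at least about half. Iris volume averages 7-10% below expert tracing, whereas chamber volume is about 1% above. Tracing is still a judgement, and readers drawing the faint root generously could contribute some of that difference.

1. Open all 128 slices in the built-in editor, because the omissions run around the whole iris.
2. Extend the iris to its ciliary body junction and to the pupil margin. This recovers the missing tissue.
3. Move the angle recess to the apex, since the software tends to put it on the ciliary body.
4. Repair stray posterior iris and anterior lens borders, because the volumes depend on them too.
5. Consider having a colleague review each slice, as one way of catching slips.
6. Recompute both volumes so that they reflect the edits.

Adding a standard amount gives only a rough estimate, as the shortfall differs widely among patients. Enter the recomputed iris volume in the workup.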